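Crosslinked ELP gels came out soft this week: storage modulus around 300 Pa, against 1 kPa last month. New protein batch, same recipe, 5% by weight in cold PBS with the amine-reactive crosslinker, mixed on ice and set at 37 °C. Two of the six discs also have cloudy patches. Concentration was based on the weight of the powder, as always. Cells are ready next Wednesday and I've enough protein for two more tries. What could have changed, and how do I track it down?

Most likely the new powder contains more salt or water, so you weighed out less protein. Modulus depends steeply on concentration, and leftover salt could also cause cloudy patches by lowering the transition temperature. Next I'd suspect hydrolysed crosslinker, then Tris or ammonium sulfate carried over from purification, which would compete for it. Incomplete dissolution can also give patchy, soft gels.

Before using either try, dissolve a few weighed milligrams in cold water and compare A280 (A205 if there is no Trp or Tyr) and conductivity with the old batch, if any remains. Low protein per milligram confirms the weighing problem, and high conductivity points to salt. Check the pH in PBS too, since acid slows crosslinking, and run SDS-PAGE for truncation.

If salt or buffer is present, start dialysing against cold water today, then freeze-dry and dose by measured concentration. Either way, open fresh crosslinker, warming the bottle first and dissolving it just before use. Dissolve the protein overnight at 4 °C, spin it cold and mix with chilled tips.

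Make 20 to 30 µL trial gels comparing old and fresh crosslinker, then cast the best condition by Monday so you can measure it and still have one try left. If it remains soft, go to 6 or 7% protein at the same ratio of crosslinker to amine.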